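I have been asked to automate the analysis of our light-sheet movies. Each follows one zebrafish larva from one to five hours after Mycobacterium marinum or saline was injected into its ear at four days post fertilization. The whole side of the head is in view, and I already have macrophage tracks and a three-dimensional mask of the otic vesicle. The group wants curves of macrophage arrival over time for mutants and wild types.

That mask would suffice at three days, but at four, many arriving macrophages stay outside the vesicle. My script would score them as never arriving.

I will add a shell around the mask. With only qualitative evidence to go on, I must measure its thickness myself, extending it until infected and saline macrophage densities match in pilot wild types. Then I will freeze that setting.

For every frame, I will export mask counts, shell counts and their total. Each genotype's curve will show its mean infected total minus its mean saline total.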